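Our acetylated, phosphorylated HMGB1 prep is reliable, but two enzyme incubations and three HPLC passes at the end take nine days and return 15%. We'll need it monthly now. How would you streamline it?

I'd target the three HPLC passes, which probably lose most of your material separating overlapping combinations of acetylation and phosphorylation. Try purifying between the reactions on a tenth of a batch:

1. Run the less complete reaction first, unless one modification depends on the other.
2. Isolate the desired form by high-resolution ion exchange, while only one modification varies.
3. Desalt and drive the second reaction to completion, checking by intact mass.
4. Finish with one HPLC pass.

Measure recovery at each step, and compare modification sites, cysteine redox state and activity with your current material. If those passes mainly remove enzymes, use tagged enzymes and capture them on resin instead.

Provided it stores well, making one larger batch quarterly and freezing single-use aliquots at −80 °C may save the most time.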